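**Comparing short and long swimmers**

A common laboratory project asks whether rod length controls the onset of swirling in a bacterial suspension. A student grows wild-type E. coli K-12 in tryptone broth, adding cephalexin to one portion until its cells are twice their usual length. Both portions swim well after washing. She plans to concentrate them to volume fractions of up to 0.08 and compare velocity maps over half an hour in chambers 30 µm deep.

The combination of cephalexin and an intact flu gene calls for caution. This gene encodes Antigen 43, whose ability to bind cells together can rise steeply with the treatment. Aggregates may then be mistaken for coordinated swimmers. Because binding requires encounters, good motility after dilution offers no protection, and neither does dividing by a dilute control.

Prepare the comparison as follows:

1. Keep each portion at 0.08 for half an hour, and assess clumping microscopically or by sedimentation.
2. Where Antigen 43 produces aggregates, prepare both lengths from a Δflu derivative. Dispersed strains need no modification.
3. Validate the untreated derivative against its parent for collective motion and chemotaxis.
4. Ensure that the elongated derivative retains normal swimming and forms no aggregates.
5. Compare velocity maps at equal, locally measured volume fractions.

With adhesion removed, doubling length is likely to weaken collective motion at this depth, while differences should fade near 8 µm. This guidance has a narrow basis and should be checked by varying depth. It may not apply to long filaments or surface swarms.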